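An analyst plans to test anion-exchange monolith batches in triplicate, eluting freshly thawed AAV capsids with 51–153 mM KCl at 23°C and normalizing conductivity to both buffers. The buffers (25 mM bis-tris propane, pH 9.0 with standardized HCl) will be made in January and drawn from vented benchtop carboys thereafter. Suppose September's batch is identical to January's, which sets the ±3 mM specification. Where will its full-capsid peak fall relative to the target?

If an identical batch failed in September despite tight triplicates, I would look for something shared by all three runs. Freshly thawed capsids and controlled temperature make sample and instrument drift modest concerns. The buffers, however, have spent eight months open to air.

At pH 9, bis-tris propane absorbs carbon dioxide and converts it to bicarbonate. Roughly, approaching equilibrium with room air would add 3–6 mM bicarbonate and lower the pH by 0.3–0.5 units, although a narrow vent would slow this. Lower pH makes the capsids less negative, while bicarbonate adds competing anions. Both reduce the KCl needed for elution, and evaporation would also make the peak appear earlier.

Normalizing conductivity to both buffers conceals this, because the aged endpoints are still labelled 51 and 153 mM, and conductivity does not report pH. The added salt alone is comparable to your tolerance, before counting the change in capsid charge.

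Expect September's full-capsid peak below target, probably by more than 3 mM, so a good batch would fail. The exact shift needs measuring. Make fresh buffers for each campaign, or store them sealed, and verify pH at 23°C before use. Running a retained January monolith with old and fresh buffers would confirm the cause.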